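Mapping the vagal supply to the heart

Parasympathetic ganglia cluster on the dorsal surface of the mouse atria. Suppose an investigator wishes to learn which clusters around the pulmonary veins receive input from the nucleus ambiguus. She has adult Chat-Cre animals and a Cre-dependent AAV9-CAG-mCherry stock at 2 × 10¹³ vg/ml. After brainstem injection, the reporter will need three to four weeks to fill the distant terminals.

The distance invites a heavy dose, yet AAV in this part of the medulla can bring on sudden toxicity at two to three weeks, before tracing is complete. She should therefore add one volume of stock to nine of cold sterile PBS and place three 50 nl deposits along the nucleus, about 300 µm apart. The resulting 3 × 10⁸ vg can label axons in immunostained cardiac ganglia. This precaution comes from bench experience, with no known safety threshold, so each lot needs a pilot monitored daily for the full survival period.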